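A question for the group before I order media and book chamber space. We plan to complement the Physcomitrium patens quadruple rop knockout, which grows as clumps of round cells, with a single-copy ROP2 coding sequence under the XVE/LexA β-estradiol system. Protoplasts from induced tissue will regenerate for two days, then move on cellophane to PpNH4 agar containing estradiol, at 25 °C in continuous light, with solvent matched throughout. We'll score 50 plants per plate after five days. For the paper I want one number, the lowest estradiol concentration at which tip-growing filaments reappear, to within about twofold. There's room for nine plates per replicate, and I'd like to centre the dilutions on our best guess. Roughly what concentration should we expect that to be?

The tempting centre is 1 µM, the usual working concentration, but that is chosen to drive XVE at or near saturation. Its estrogen receptor domain binds estradiol with roughly nanomolar affinity, and expression typically climbs over the nanomolar to hundreds of nanomolar range. You are asking when filaments first appear, which probably needs only a fraction of normal ROP levels, since the moss ROPs are nearly identical and positive feedback helps concentrate them at a tip. One copy has to replace four genes, but XVE is a strong activator, so I would look near the foot of its response curve.

Could delivery push that up much? Cellophane passes small molecules, and the agar is a large reservoir for such tiny plants. Some loss over five days of light is possible, but estradiol absorbs essentially no visible light, so I see no grounds for expecting a shift of orders of magnitude.

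What could make a tidy threshold misleading is that your protoplasts come from induced tissue, so the plate may not be their only source of ROP2 activity. If you induce at a typical 1 µM, that is about a thousand times the dose I am considering. Washing, two days of regeneration and subsequent growth should deplete retained hormone and protein, provided the regeneration medium is free of estradiol. Still, a filament formed early would be counted on day five, and leaky expression could also contribute. These are only risks, and the same protoplasts on a solvent-only plate would reveal either. If that plate has filaments, your number must be the lowest dose that exceeds its background.

That leaves eight plates, which in twofold steps span only 128-fold, too narrow to stake every replicate on my estimate. I would expect about 1 nM, with roughly 75% confidence that it lies between 0.1 and 10 nM. Run one range-finding replicate in fourfold steps from 1 µM down to about 0.06 nM, then centre twofold steps on the transition, keeping the solvent-only plate in every replicate.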